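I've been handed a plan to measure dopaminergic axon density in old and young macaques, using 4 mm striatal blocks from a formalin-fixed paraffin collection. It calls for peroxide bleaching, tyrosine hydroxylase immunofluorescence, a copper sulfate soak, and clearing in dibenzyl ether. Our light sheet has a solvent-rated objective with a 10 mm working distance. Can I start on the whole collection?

Anyone would ask whether the optics can cope, but a solvent-rated lens with that reach covers these blocks.

What stops me is that the step for silencing background arrives after the reporter does. Unless such a step is selective, it turns down both, and the cleaner picture conceals what has gone missing.

My background is lipofuscin, and my reporter is the dye on some very thin axons. In cleared human blocks, copper applied after staining can suppress both, probably through an action on bound fluorophores. That evidence is qualitative, other labs' results are mixed, and mine is monkey tissue, so this is a suspicion to test. If it holds, density will read low. Should the older axons stain more faintly to begin with, more of them would disappear, and I'd exaggerate the effect of age.

I won't commit the collection yet. My revised order puts copper ahead of every antibody. After the bleach and two PBS washes, I'll use 10 mM copper sulfate in 50 mM ammonium acetate, pH 5, for three hours at room temperature in the dark. Then I'll wash for an hour, another hour, and overnight. In human blocks, that single treatment lasts through staining and clearing.

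A spare old block will supply pieces for copper before labeling, after labeling and not at all, with no-primary controls. Keeping acquisition identical, I'll record background and background-subtracted signal separately at surface and center. I'll proceed if pretreatment dims the pigment and leaves the axons bright.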